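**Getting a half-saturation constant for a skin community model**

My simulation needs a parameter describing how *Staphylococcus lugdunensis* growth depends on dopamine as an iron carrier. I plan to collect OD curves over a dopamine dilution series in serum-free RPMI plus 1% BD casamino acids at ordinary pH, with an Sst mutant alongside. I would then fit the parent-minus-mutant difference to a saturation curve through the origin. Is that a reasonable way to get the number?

**Best answer:** Your curve will not pass through the origin. In that medium the parent grows well at zero dopamine because Sst is already bringing in iron, possibly on a catechol-like impurity from the casamino acids. The mutant often fails. Your fit would assign that gap to dopamine and could suggest that tiny doses saturate growth. Allowing an intercept will not recover a response hidden by a parent that is already thriving.

Change the medium before collecting the series. Add 0.05% heat-inactivated horse serum, and tune the amount until three things hold: neither strain grows without ligand, excess FeCl₃ lets both grow, and 50 µM norepinephrine restores the parent alone. Use the same lot of casamino acids throughout, and carry those controls on each plate.

At every dopamine dose, subtract that strain's own zero-dopamine OD. If the parent responds and the mutant stays flat, fit the parent's gains and enter the result in your model as an apparent constant for that serum-restricted medium.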